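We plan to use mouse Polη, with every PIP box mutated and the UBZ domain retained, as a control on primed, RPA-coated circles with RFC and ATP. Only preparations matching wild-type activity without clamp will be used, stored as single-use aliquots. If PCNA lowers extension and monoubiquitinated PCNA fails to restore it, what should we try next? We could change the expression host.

Most people would suspect a damaged catalytic domain, but your entry requirement rules that out. Look instead at the fact that the disconnected partner still goes onto the substrate. A factor left there can cost an enzyme activity once the contacts for working with it are gone. The loaded clamp may do so here, and you could spend weeks remaking a correct protein.

Human Polη lacking all three PIP boxes extends less with either clamp than without, probably because the primer end becomes harder to reach. Its ubiquitin-binding UBZ gives stimulation only if at least one box survives. I suspect the mouse enzyme is similar, but check.

Before changing hosts, run no clamp, PCNA and Ub-PCNA, each with and without RFC, alongside wild type. Divide each extended fraction by its matching no-clamp value. If loading is responsible, the mutant's ratios should be below one with RFC and near one without it. Given that pattern and stimulated wild type, keep your preparation.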